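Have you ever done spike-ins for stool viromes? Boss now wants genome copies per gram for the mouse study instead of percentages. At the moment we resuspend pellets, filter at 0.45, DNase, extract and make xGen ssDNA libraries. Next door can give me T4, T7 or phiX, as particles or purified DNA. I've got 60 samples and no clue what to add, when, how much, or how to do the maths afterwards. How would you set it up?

I'd use T7 particles, added to each weighed pellet in the resuspension buffer, so they experience filtration, DNase and extraction. Free DNA would be digested, and phiX can be confused with Illumina's control. T4 sequences fairly well with your kit, but its heavily modified DNA appears to read low on Qubit, so a stock calibrated that way would add more than you think.

Quantify the T7 stock by qPCR or digital PCR after DNase treatment, since plaque counts underestimate genomes. Pilot 10^5, 10^6 and 10^7 copies per pellet's worth of pooled stool, with an unspiked aliquot to check background. Choose a dose giving roughly 0.1 to 1% of reads, then use that dose and stock for all 60, including a spiked blank per batch.

Copies per gram = (virus reads / T7 reads) × (T7 length / virus length) × T7 copies added / grams of stool. T7 is about 40 kb, so a 40 kb phage with ten times the reads of a 10^6 spike in 0.05 g gives 2 × 10^8 copies per gram. For partial genomes, use contig length.

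These estimates assume recovery similar to T7. Your kit captures both strands of dsDNA, so double the result for ssDNA viruses. If those are a priority, add phiX particles as their own standard (without doubling), and arrange a run without the PhiX control.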